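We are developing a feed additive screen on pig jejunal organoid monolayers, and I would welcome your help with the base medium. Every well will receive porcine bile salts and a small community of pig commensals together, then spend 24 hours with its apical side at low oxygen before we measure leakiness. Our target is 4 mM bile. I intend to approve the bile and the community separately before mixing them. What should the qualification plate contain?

Put bile and bacteria together on the very first plate. Human duodenal cultures at low oxygen can withstand the pair while succumbing to either alone, so separate approval could discard your working medium. Pig cells need not follow suit, but the same test settles it whatever the mechanism. Cross 0 and 4 mM bile with and without bacteria, in triplicate at your final oxygen level, and read live/dead staining and Lucifer Yellow passage at 24 hours. Accept 4 mM if combined wells match untreated ones, regardless of the single additions. Failing that, titrate bile in inoculated wells.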